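A hasty reader of an MRI blood-flow map credits the cortex with too much flow. The usual analysis assumes that the fluid around the brain gives no signal. It gives some, and most of that is awarded to the neighbouring grey matter.

A reader of animal tracks can likewise see restlessness that isn't there. If the model assumes bell-shaped scatter, it can explain one wild frame only as a change of behaviour, so long bouts break into fragments. In both cases, a false assumption surfaces as a finding.

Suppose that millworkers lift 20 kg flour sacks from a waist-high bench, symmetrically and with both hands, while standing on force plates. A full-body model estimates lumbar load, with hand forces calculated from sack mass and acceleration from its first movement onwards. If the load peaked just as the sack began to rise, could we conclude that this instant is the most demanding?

Here too, something is dictated to the model, and the output must accommodate it. Like the silent fluid, the bench is assumed to contribute nothing. Yet it still supports part of a rising sack, so the spine is charged with weight that the hands haven't taken.

With rigid boxes, such hand forces can be unreliable in the first and last quarters of handling, raising spinal peaks by up to about 25% and moving them towards pickup or placement. Laboratories report mixed results, and for sacks this is only a suspicion, so withhold the conclusion and check. Inspect the vertical pelvis residual, the artificial force that balances the model. Its maximum should stay below 5% of the peak net external force, and a passing average isn't enough. If it spikes at pickup, measure the hand forces before naming the worst instant.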